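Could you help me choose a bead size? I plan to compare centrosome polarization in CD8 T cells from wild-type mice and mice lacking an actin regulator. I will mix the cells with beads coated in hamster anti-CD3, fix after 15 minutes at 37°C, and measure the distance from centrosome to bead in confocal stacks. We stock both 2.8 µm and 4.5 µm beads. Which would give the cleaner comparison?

Start with 4.5 µm beads, a workable size for primary human T cells, but first establish whether they stay outside your cells. Jurkat and primary human T cells can engulf anti-CD3 beads, so treat uptake as a risk in mouse cells, and don't assume that the larger size prevents it. A centrosome can lie close to an enclosed bead as well as to a surface synapse, and distance cannot tell you which you have.

1. Prepare both genotypes with the coating and timing you intend to use. Fix with 4% paraformaldehyde, leaving out detergent.
2. Add fluorescent anti-hamster IgG that recognizes your coating antibody. Exposed bead surfaces will label, while enclosed beads will not. Free beads are your positive control.
3. Wash, permeabilize, and stain actin and the centrosome, using reagents that won't cross-react with the bead label.
4. Collect z-stacks, with transmitted light to locate unlabeled beads. Classify 50–100 contacts per genotype as external, deeply wrapped or enclosed.
5. Compare the genotypes before measuring any distances. This matters especially here, because losing an actin regulator might alter uptake itself.

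If uptake is rare and similar in both, score only confirmed external beads and report the exclusions. A workable human-cell criterion is a centrosome less than 4 µm from the center of a 4.5 µm bead. Check that it suits your cells using non-activating control beads.

If uptake is common or unequal, discarding those cells could leave unrepresentative samples. In that case, move both genotypes to glass coated with anti-mouse CD3, which they cannot engulf. Fix, stain and take stacks of random fields, scoring every cell until you have at least 70 per genotype. Set any numerical cutoff using cells on non-activating adhesive glass, and count a cell as polarized when both side views show its centrosome centered and at the surface.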